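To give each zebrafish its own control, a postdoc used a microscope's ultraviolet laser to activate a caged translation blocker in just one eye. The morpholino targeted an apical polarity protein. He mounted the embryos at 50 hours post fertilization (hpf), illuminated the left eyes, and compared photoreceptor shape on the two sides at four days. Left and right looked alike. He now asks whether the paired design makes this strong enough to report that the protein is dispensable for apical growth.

Pairing reduces variation between animals, but it cannot help if both eyes still contained the protein when it mattered. A laser controls where translation stops, and the protein made beforehand must still decay, just as it must under a lamp. Allow nearly a day between illumination and the event under test.

The key change is to book the microscope for about 30 hpf, some 22 hours before differentiation starts at 52 hpf. Moving back only to 42 hpf is likely to leave the eyes looking alike again. Although the retina has yet to form its layers at 30 hpf, leftover protein probably carries it through.

This timing rests on few genes, so he should also try 24, 36 and 42 hpf, then adopt the latest exposure that clearly alters the cells while preserving layering. He should stain both eyes at 52 hpf to confirm depletion on the treated side, and check that photoreceptors still form there. If he needs to act at 50 hpf, he should inhibit the protein directly, provided a suitable inhibitor exists.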